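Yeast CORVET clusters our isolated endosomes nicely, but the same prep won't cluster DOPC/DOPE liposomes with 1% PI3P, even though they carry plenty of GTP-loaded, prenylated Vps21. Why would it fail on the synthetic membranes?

Most likely the liposomes have too little PI3P in too simple a background. Vps21 alone is not enough for CORVET, which needs about 10 mol% PI3P to tether liposomes efficiently, though the exact level may shift with curvature and Rab density. Endosomes offer curved regions, a mixed lipid composition and locally concentrated PI3P. Your nominal 1% can also be considerably less in practice, since phosphoinositides incorporate poorly from plain chloroform. Use long-chain PI3P, dissolved in chloroform/methanol with a little water, and confirm it with a FYVE or PX probe.

Change the background too. CORVET seems to need packing defects, and although DOPC/DOPE is reasonably loose, plain PC/PE can fail even with looser chains and high PI3P. Which other lipids matter is unclear, so use a full vacuole-type mix: dilinoleoyl (18:2) PC, PE, PS and PA at 37.6, 18, 4.4 and 2 mol%, plus 18% soy PI, 10% PI3P, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE. Make it fresh because 18:2 chains oxidise, and extrude at 100 nm. Extruding at 50 nm or adding a few percent diacylglycerol are other ways to introduce defects.

Third, endosomes bring their own proteins, including SNAREs and Vac1, which may help hold CORVET or contribute to tethering. A concentration that works on them may therefore be too low for liposomes, so titrate from 50 to 400 nM at 100 to 150 mM final salt.

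To sort these out, compare DOPC/DOPE and the full mix at 1% and 10% PI3P, adjusting PC to compensate, with matched Vps21 and with GDP and no-Rab controls. Score clustering, then float the same samples and blot for CORVET. If it isn't recruited, keep working on lipids and salt. If it binds without clustering, look at the titration, since too much complex can occupy the Rab on both membranes and prevent bridging.

Should none of that help, try liposomes made from yeast polar lipid extract plus 10% PI3P. Success there points to a missing lipid, while failure makes a protein partner more likely, and I would then add back Vac1 or the endosomal SNAREs.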